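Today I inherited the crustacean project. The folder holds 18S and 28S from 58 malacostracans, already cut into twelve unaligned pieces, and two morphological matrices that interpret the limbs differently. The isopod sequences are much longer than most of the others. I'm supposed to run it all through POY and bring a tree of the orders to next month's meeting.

If I use those pieces as they are, each limb matrix could coax the nucleotides into supporting its own tree, equal costs or not. I'd never see the genes object. Long sequences might also attract each other.

So my main job comes before searching. I'll thread the sequences onto structural models, check stems for compensating changes, and freeze the columns I trust in every taxon using the prealigned option, counting gaps as a fifth state. Only doubtful stretches stay free, one per fragment, with variable stem tips joined to their loops.

Where do the extra isopod bases sit? Insertions in different helices need separate fragments. Helix presence gets one character, and bases in helices without counterparts come out.

I'll search with unit costs and weights, once per matrix, and report Bremer support. This approach is lightly tested and could freeze my own mistakes, so I'll also run frozen columns, all molecules, morphology and unconstrained combinations. If strong molecular groups disappear and implied alignments track the matrix, I'll distrust that tree, however short it is.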